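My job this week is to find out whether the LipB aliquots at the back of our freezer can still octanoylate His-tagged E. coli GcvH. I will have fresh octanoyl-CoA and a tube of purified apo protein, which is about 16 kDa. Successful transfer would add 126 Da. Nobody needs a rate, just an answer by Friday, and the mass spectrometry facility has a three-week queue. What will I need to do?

My first instinct is to dismiss a protein gel, since I would not normally expect to see a mass change of less than 1%. That would cost me the easiest assay available. On 12% SDS-PAGE, octanoylated His-tagged GcvH runs visibly ahead of apo-GcvH. Nobody knows why, but its mass shows one added octanoyl group, so the faster band is not a cleavage product.

The direction is what I most need to remember. If I search above the starting band, I could throw away working enzyme, or dismiss its product as degradation.

For the reaction, I will combine 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, with 200 mM NaCl. A matching tube gets enzyme storage buffer in place of LipB. Both will sit at 30 °C for two hours. Then I will quench them with SDS loading buffer at 1× final, and store them at −20 °C if I leave the gel until morning.

I will use a 12% gel, because that is the percentage at which the separation is established. I could see the product on a native gel too, but the forms are more distinct with SDS. Apo-GcvH, the complete reaction and the no-enzyme control will go in neighbouring lanes, with equal amounts of GcvH, so that I can compare heights directly after staining.

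A percentage would mean calculating lower / (upper + lower) from the band intensities and calibrating against known mixtures. Friday's answer only needs to be qualitative, so I can skip that.

If all the GcvH stays level with the controls, I will report no detectable activity and prepare fresh LipB. If a lower GcvH band appears only in the enzyme lane, I will call it product and keep the aliquots.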